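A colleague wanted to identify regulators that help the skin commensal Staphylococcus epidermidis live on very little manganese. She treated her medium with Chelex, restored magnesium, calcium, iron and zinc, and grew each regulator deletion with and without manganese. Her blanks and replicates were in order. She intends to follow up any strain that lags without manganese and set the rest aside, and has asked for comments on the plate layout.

Changing one metal at a time looks clean, but I would not set any strain aside on these plates. Both arms contain added iron, and a mere 1 µM can cover for a mutant's inability to manage on little manganese. That has been shown for only one gene in a related species, so she should test whether it applies here.

I would repeat the experiment with iron, zinc and manganese all withheld, adding just 1 mM MgCl₂ and 100 µM CaCl₂ to Chelex-treated RPMI with 1% casamino acids. The overnight cultures need that same medium. She should dilute them 1:100 into unsupplemented wells, wells with 1 µM of each metal singly, and wells with all three.

Her score should be mutant density over wild-type density, after blank subtraction and before growth levels off. A low score that manganese lifts toward one marks a candidate, and rescue by iron does not disqualify it.

Before calling a regulator manganese-specific, she needs separate evidence, such as a defect caused by calprotectin but not by its variant that cannot bind manganese.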